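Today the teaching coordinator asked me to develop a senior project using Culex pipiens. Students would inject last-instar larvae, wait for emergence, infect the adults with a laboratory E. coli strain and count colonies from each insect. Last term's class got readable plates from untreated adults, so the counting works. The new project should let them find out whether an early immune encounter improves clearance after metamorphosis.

The usual choice is heat-killed bacteria, which prevents carryover but may also abolish the effect my students are looking for. In Anopheles, dead E. coli does about as little as wounding, whereas live cells or undegradable beads can more than halve adult loads. The likely requirement is something that stays in the body.

I'll therefore build the project around live, tetracycline-sensitive E. coli, starting at 34,000 colony-forming units in 69 nL and verifying that on plates. Other larvae will get no injection, LB, culture held at 95°C for 10 minutes, or 1 µm carboxylate-modified beads at 0.2% solids in PBS. Students will challenge adults on day five with a resistant strain, plate on tetracycline a day later, and analyze by treatment and sex. Spare unchallenged adults will show whether bacteria or elevated hemocytes linger, in which case we won't call it strict priming.

The persistence idea is only lightly supported, and dead cells might work in Culex. I'll run all five groups three times myself before term starts.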